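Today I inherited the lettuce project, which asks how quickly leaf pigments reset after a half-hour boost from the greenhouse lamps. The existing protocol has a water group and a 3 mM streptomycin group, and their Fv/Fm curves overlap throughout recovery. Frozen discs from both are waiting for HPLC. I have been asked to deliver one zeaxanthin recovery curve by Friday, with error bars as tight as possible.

The natural first move is to pool the groups, since fluorescence agrees and zeaxanthin epoxidase is made outside the chloroplast. But neither fact makes their pigments equivalent. Streptomycin can slow epoxidation after mild stress without changing Fv/Fm, apparently indirectly and perhaps because photosystem II repair is blocked. Pooling could make lettuce look slower than it is.

I will therefore keep the groups apart. First I need to confirm that recovery took place at 10–20 µmol photons m⁻² s⁻¹, since the enzyme needs light for full activity. Then I will run discs from before the boost, its end, and recovery out to four hours.

For each, I will calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin. Equal peaks with a lagging decline in treated discs would indicate slower epoxidation.

Support for this effect is thin, and lettuce may differ, so I will check whether my replicates can resolve roughly ten percentage points. Either way, Friday's curve comes from the water group.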